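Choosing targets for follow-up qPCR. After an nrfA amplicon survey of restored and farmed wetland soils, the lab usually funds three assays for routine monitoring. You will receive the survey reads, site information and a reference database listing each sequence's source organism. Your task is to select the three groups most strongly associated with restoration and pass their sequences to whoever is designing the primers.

1. Cluster using OptiClust at 97%, because greedy merging can conceal responders.
2. Establish each reference copy's clade on a protein tree. Organism names alone pool divergent nrfA sequences, making poor primer targets, and can leave many OTUs at Bacteria.
3. Prefix all ranks (`CladeX_Bacteria;CladeX_Phylum;` down to genus), then classify. Votes now collect within clades that span phyla.
4. Rank restoration responses by clade plus deepest supported taxon, so that opposing trends within a taxon stay visible.
5. Confirm candidates on the tree before ordering primers, since the labels' accuracy is unproven.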